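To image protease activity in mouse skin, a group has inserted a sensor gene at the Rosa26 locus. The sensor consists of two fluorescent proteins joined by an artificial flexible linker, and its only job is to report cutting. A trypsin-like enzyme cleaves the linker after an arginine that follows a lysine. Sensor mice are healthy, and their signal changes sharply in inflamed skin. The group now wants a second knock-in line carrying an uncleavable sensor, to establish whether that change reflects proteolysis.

Replace both the arginine and the lysine with small uncharged residues, such as alanine, and make the control line in the ordinary way.

Removing two adjacent basic residues calls for caution when they belong to a protein the animal depends on. There, the extra substitution may buy little resistance while producing something close to a null, even though expression and localization look normal. One would then change only the arginine before the cut, preferably to glutamine, and compare the animals with substrate and protease knockouts. Here, however, the residues lie in the artificial linker of an added reporter. Every native substrate keeps its sequence and its normal processing, so there is no physiological function for the edit to destroy. The best control is simply the one that is cut least.

Begin by making both substitutions, keeping the linker length, fluorescent proteins, targeting signals and promoter the same. Inspect the rest of the linker for other arginines or lysines that could offer another site.

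Then express both sensors in cells and confirm that their brightness, location and uncut fluorescence ratios are comparable. Expose each to the protease and run a blot. The control should stay intact under conditions that cut most of the original.

Insert the control at Rosa26 in the same mouse strain, sequence the insertion, and confirm that it is present as a single copy. Blot inflamed skin from both lines as well, since tissue can reveal cutting that culture misses.

Finally, image healthy and inflamed skin in age-matched animals with identical settings. A shift seen only with the cleavable sensor supports proteolysis at the linker. A shift that also appears with the intact control points to another influence, such as pH or tissue autofluorescence. There is no need to breed knockout lines to validate this control allele.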